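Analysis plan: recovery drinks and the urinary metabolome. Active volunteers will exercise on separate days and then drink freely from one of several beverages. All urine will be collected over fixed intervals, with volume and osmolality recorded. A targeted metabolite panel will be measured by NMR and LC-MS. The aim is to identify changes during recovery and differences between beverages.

An immediate table of concentrations divided by osmolality could present dilution as metabolism. A constant reading rises fourfold when osmolality falls fourfold, and beverages yielding different osmolalities are biased likewise.

We will therefore begin with pooled urine diluted across the sample range, run alongside water blanks. Normalized values should stay level. We will inspect the weakest peaks and plot log raw concentration against log osmolality, overall and within each time and beverage. Slopes near one support division.

Our first remedy will be to exclude analytes that are broadly unquantifiable, or narrow in range and unrelated to osmolality. Heavy drinking can leave about a third unreliable. Flat analytes that dilute properly will first have their raw concentration and excretion examined, because a real rise can offset dilution.

The report can say that weak signals probably faded toward background. Declaring that flat readings came from volatility would go too far, with contamination and background also plausible.

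We will divide the analytes that pass and also compare excretion, concentration times volume, at matching intervals. Fewer differences reach significance that way, so we will report both without calling the remainder false.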